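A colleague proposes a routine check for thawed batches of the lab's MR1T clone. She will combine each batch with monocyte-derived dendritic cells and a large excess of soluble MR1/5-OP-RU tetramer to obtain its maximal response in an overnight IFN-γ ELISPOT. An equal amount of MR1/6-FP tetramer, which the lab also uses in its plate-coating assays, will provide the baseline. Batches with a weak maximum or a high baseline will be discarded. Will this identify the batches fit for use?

The weak point is the large excess, which could cause good batches to be thrown away. At high concentrations with dendritic cells, MR1/6-FP tetramer can itself draw IFN-γ from MR1T cells, even when it is silent as a plate coating. Nobody knows why, and the finding is a qualitative one that has not been shown beyond a single clone. Even so, a high baseline under this plan could not safely be blamed on thawing.

She should qualify the dose first, using a trusted batch and the dendritic cells intended for routine testing. Both tetramers should be run at her proposed concentration and at matched dilutions, next to wells with cells but no reagent. Since the agonist reaches half its maximum at around 0.2 to 1 pM with these cells, its plateau may need far less material than she expects. She is looking for a point on that plateau where MR1/6-FP is indistinguishable from the reagent-free wells. No standard limit can substitute for this measurement.

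If the control rises, she should set it beside plate-bound tetramer and soluble tetramer without dendritic cells, remembering that the effective coated dose is unknown. She should also try another lot and compare anti-MR1 antibody 26.5 with an isotype control. That antibody makes the agonist about 30-fold less potent, but it cannot be assumed to block the 6-FP signal, and it does not distinguish tetramer MR1 from cellular MR1.

Reducing both doses is a reasonable first attempt, although it has yet to be proved as a cure. If the control is clean only below the plateau, she can compare batches there, but should not call the result maximal.

The plan should proceed once she has a matched dose with strong agonist stimulation and a background-level control. She should keep reagent-free wells on every plate and discard no batch solely for responding to concentrated MR1/6-FP.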